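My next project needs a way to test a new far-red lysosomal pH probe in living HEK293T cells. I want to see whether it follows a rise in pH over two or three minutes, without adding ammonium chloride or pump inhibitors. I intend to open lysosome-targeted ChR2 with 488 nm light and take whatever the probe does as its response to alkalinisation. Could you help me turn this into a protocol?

A probe trace in this experiment reflects the net result of everything moving protons across the lysosomal membrane, including the cell's own V-ATPase. When that pump is operating in HEK293T cells, activating ChR2 drives pH down within minutes, regardless of the channel's ability to conduct protons. Bafilomycin A1 eliminates the drop. In your inhibitor-free cells, you would be labelling the probe's response to acidification as its response to alkalinisation.

Generate the rise with NpHR3.0, a chloride pump, targeted to lysosomes. How it raises pH is still an open question, but your test only needs the rise itself.

Introduce mCherry-tagged NpHR3.0 along with lysosomal pHluorin, which provides an independent readout, and load your probe. Collect a baseline, then deliver 594 nm light for three minutes, recording pHluorin at 488 nm and your probe in its own channel. Put tag-only cells carrying both reporters through the identical sequence to reveal direct effects of the light. Once pHluorin climbs in the pump cells relative to those controls, judge your probe against that time course.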